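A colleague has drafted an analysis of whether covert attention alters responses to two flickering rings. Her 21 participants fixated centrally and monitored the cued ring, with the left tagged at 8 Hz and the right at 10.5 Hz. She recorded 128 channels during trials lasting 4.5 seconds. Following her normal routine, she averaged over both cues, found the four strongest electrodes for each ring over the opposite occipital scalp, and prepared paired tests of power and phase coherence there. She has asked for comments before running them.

Test attended against unattended at all electrodes with a cluster-based permutation test. Pooling the cues guards against circular selection, but it finds where the response is large, which need not be where attention changes it. The change can lie on the same side as the ring, beyond the reach of all four chosen electrodes. How much sensitivity this costs is not established, and contralateral effects also occur, so keep both hemispheres in the search.

1. Remove the first 0.5 seconds. Detrend and Fourier transform the last four seconds, which hold 32 and 42 complete cycles.

2. For each channel and condition, take the single-trial complex coefficients F at the tag. Evoked power is |mean(F)|², and inter-trial coherence is |mean(F/|F|)|.

3. Form each participant's attended-minus-unattended maps, separately for each ring and measure.

4. Build a neighbour list from the montage. About seven per electrode is reasonable for this cap, and the links should cross the midline.

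5. Threshold the paired t-values at p < .05 and add up adjacent values of like sign. Repeat this at least 1,000 times with the signs of whole participant maps randomly flipped, storing the largest absolute sum. A cluster's p-value is the proportion of stored values at least as large as its own absolute sum. Require p < .0125 to cover two rings and two measures.

6. If comparing measures, turn power into amplitude, average within clusters, and use (attended − unattended)/(attended + unattended). Derive each participant's electrodes from everyone else to avoid inflating the index.

The main figure should place the two condition maps beside their difference. Pure gain would give a difference resembling the response. A displaced difference suggests a changed topography, although broadening of the response remains an untested explanation.

Inspect nearby frequency bins too. Both tags overlap spontaneous alpha, which is stronger ipsilateral to the attended side, whereas a stimulus-driven effect should peak sharply at the tag. Describe any cluster's location approximately, and make no claim about its cortical origin.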